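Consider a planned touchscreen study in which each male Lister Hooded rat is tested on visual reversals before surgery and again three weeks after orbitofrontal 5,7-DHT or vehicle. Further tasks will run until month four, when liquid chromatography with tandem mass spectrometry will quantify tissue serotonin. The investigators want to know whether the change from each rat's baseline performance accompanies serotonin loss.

Let L(t) and S(t) be mean orbitofrontal serotonin in lesioned and sham rats at time t. Percentage depletion is D(t) = 100 × [1 − L(t)/S(t)].

The behavioral claim needs D(test), whereas final tissue supplies D(end). Substituting one for the other assumes stable depletion. Yet D is around 80 at three weeks and can approach zero beyond three months, even after impaired reversal. A more precise instrument cannot bridge that gap.

Each brain is collected once, so D(test) requires additional animals. Randomly take at least five lesioned rats and five shams as postoperative reversals begin. To represent the rest, they must share surgery batch, infusions, anesthesia, analgesia, feeding and training. Compare the two depletion estimates using confidence intervals.

Why might late values be normal? Fiber regrowth is likely but unconfirmed, and a weaker initial lesion could contribute. A clear decline in D within one matched batch demonstrates recovery, while confirming regrowth requires fiber staining. Neither explanation makes D(end) a substitute for D(test), so the action is the same. Collect the early group, and never reject a rat on normal terminal serotonin alone.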